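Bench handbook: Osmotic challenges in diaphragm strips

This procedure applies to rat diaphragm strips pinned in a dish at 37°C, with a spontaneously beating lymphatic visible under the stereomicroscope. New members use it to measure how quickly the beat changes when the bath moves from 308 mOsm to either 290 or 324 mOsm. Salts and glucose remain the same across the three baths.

1. Compare beating at each intended glucose level with beating at about 5 mM, and use only levels that cause no slowing. Excess glucose can inhibit lymphatics before any challenge begins.

2. Prepare the three baths with 1, 16.5 and 33 mM mannitol in one base containing 16.5 mM glucose, provided that level passed. Confirm 290, 308 and 324 mOsm. Never substitute sorbitol: at the upper two doses it cuts frequency by roughly a fifth to a half on its own, a bias that baseline correction leaves in place.

3. Run the mannitol control beside strips in non-suppressive, glucose-only buffer of equal osmolarity. Their agreement shows how long the substitution is safe.

4. Let strips recover in glucose-only buffer, and start a timer when mannitol first enters. Recordings become less dependable after about 20 minutes, and recovery in mannitol would count toward that.

5. Film 5 control minutes and one challenge of up to 15 minutes. Score each minute against baseline and time-matched controls, because dilute baths cause early quickening followed by slowing.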